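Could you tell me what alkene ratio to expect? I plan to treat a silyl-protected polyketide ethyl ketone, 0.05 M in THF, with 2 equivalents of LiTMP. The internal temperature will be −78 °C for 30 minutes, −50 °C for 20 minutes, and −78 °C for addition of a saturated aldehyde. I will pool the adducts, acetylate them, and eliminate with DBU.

Whenever isomers travel forward together, it matters how they arose, since each may react differently later. In this chemistry, enolates warmed above −30 °C lead to roughly a quarter Z enone, probably because warming changes the aldol diastereomer mixture.

That requires a warmer enolate than yours will ever be. Your highest internal temperature is −50 °C, which is enough for full aldol conversion with ketones of this kind and gives excellent E selectivity.

Expect very predominantly E enone, in roughly 60–65% yield over the three reactions, and pool the adducts as intended. Use 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes. After a pH 7 quench and purification, stir with 35 equivalents of DBU in THF overnight at room temperature.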